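**A counting panel can miss a major neuronal miRNA**

In neurons induced from human stem cells, a hybridization-based counting panel can miss a miRNA that qPCR detects in the same RNA. Estimates from qPCR put that miRNA at roughly four-fifths of the profiled miRNA once the cells become neurons. At that share, omitting it inflates every other share about fivefold and ranks the wrong miRNA first. Validating only your top counts cannot reveal the gap.

Your best bet is to run qPCR for the miRNAs you expect biologically, and to treat one found only by qPCR as present. Why the panel misses it is unknown. Its share is approximate, and unequal assay responses could push it too high or too low.

The following procedure is a workable way to fill the gap, though it is not shown to be more accurate than alternatives.

1. List the miRNAs expected in each cell state, and reserve RNA from every sample.

2. Compare your list with the probe list and raw counts. Choose expected miRNAs that are absent or near background as qPCR targets.

3. Add at least two anchors, meaning miRNAs well above background on both platforms. Run qPCR on the same RNA, including controls without reverse transcriptase.

4. Normalize counts to the panel's positive controls. Confirm that fold changes of detected miRNAs agree between platforms, using ΔΔCq with a reference such as 5S rRNA. Agreement supports trends but not shares, because constant assay bias cancels in a fold change.

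5. For each sample and anchor, calculate: estimated target counts = anchor counts × 2^(anchor Cq − target Cq). This assumes near-doubling per cycle and comparable responses across assays and anchor probes.

6. Average the anchors' estimates, insert the result, and recompute totals, shares and ranks. Report the range between anchors.

If your conclusion depends on a percentage or on which miRNA ranks first, run the target and anchors against synthetic RNA standard curves. Use the calibrated ratios in step 5, and see whether the ranking holds with each anchor alone.

This gap is known for miR-124 on the NanoString nCounter human miRNA v1 kit, in one iPS line during the first days of Neurogenin induction, where miR-302a and miR-96 serve as anchors. Check before relying on the panel with other lots, versions or neuronal systems, or on the conversion for other miRNAs. Ordinary counts remain appropriate for fold changes of well-detected miRNAs, and need no replacement when the panel tracks your target or qPCR shows it is scarce.

By default, run qPCR for your expected miRNAs alongside the panel, add any abundant missed one to the table, and label it as a qPCR-derived estimate in every figure.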